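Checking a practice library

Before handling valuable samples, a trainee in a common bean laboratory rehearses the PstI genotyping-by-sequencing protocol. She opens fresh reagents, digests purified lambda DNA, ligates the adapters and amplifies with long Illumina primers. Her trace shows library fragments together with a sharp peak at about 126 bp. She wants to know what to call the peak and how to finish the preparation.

When the template is total bean DNA, a dominant product near 90 bp probably derives from mitochondrial DNA and warrants a Triton X-100 wash and annealing at 72°C. Here the template is lambda, so no mitochondrial genome is available to copy. The ordinary interpretation holds: a peak at 125 to 130 bp suggests amplified adapter dimer. The trainee should gel-select about 200 to 500 bp, verify removal on a second trace, and try less adapter in her next ligation. Organelle depletion would serve no purpose.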